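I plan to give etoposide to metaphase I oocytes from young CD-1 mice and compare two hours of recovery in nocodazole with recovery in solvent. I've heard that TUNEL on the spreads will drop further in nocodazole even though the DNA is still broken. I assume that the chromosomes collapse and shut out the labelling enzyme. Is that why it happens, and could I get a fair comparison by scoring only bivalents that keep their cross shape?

The extra drop does happen, with substantial damage remaining, but exclusion of the enzyme is only one possible explanation.

Start with how the signal is made. An end contributes only if the enzyme reaches it and can add label to it. Schematically,

TUNEL above background ∝ N × a × c,

where N is the number of ends, a is the share that is accessible, and c is the share of those that is chemically fit for labelling. Reading a fall as repair assumes that a and c stay constant and that ends disappear by correct joining.

Damage combined with microtubule loss disorganises bivalents, which lose their cruciform shape and their normal cohesin and condensin patterns. That might lower a, as you suppose. But chemical changes might lower c, or wrong joining might lower N. Neither need be visible, so selecting cross-shaped bivalents does not secure a valid reading. Faster repair is a poor explanation, since nocodazole impairs recruitment of phosphorylated MDC1.

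Nor can the usual controls fix the scale. Undamaged chromosomes stay normal in nocodazole, and freshly damaged ones still label. The discrepancy develops afterwards, so dividing by the starting signal cannot cancel it.

You therefore need a measurement that does not depend on end labelling. The comet assay uses DNA migration, and it reveals the missed damage.

Reserve oocytes for alkaline comets from undamaged (U), freshly damaged (F) and recovered (R) groups, each with and without nocodazole. The induced damage is F − U and the excess left is R − U, so for each condition in each replicate,

fraction remaining = (R − U)/(F − U).

Alkaline tails include single-strand and alkali-labile lesions, so add neutral comets for conclusions about double-strand breaks. Comet values cannot correct your TUNEL values, so report the low ones as probable under-detection. Drop the selection by shape, and credit nocodazole with better repair only if its comet fraction is smaller.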